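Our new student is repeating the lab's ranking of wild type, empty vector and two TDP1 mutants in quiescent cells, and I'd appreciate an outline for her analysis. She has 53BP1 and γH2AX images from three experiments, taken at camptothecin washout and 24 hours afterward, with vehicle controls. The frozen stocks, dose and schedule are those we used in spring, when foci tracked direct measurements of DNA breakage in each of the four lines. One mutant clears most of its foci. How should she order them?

She can order them by residual foci. The time to hesitate is when a genotype's foci have never been compared with its physical breaks, because both markers can disappear from an untested mutant that still has broken DNA. Your spring work made that comparison for all four lines under her conditions, so the usual reading applies, including for the mutant that clears.

Have her blind the filenames and fix the spot-detection threshold within each experiment before counting. She should record dying or uniformly stained nuclei in their own category.

For every line and time, she should subtract the vehicle mean from the treated mean foci per nucleus, keeping the two markers separate. The 24-hour difference sets the rank, and dividing it by the washout difference gives the fraction remaining. Each experiment counts as one replicate, and lines that she cannot distinguish share a rank.

Her methods section should refer to the earlier validation. If you later add another mutant, check that line with neutral comets. The present panel needs no further bench work.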